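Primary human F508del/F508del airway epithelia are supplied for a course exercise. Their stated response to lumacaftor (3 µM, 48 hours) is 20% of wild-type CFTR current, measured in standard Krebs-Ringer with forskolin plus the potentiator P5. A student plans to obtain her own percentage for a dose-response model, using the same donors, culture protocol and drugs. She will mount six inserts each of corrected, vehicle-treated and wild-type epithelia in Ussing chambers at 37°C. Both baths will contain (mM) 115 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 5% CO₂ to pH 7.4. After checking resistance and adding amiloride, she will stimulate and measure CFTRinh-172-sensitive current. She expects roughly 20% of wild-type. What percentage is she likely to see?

The inhibitor-sensitive current registers anion flow through CFTR, which depends on the number of surface channels, their open probability and the driving force. It is therefore a property of the epithelium in its bath, and the stated 20% will transfer only if nothing shifts corrected and wild-type cells unequally.

Donors, culture and drugs are matched. The resistance check addresses leaky inserts, amiloride removes ENaC current, and the vehicle group reveals residual mutant activity. Rescued F508del is unstable at 37°C, but that is the normal recording temperature and no evident departure from the reference. Symmetrical baths impose no chloride gradient, which is also consistent with standard Krebs-Ringer.

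That leaves the recipe itself. It provides about 125 mM chloride, properly gassed bicarbonate, glucose and the usual cations. However, it contains no phosphate, whereas standard Krebs-Ringer contains roughly 1 to 3 mM. Bicarbonate will hold the pH, so none of her checks would flag the omission.

Could it matter during a short recording? Internal phosphate stores argue against a collapse in ATP. But airway epithelia have sodium-coupled phosphate transport, including apical SLC34A2, and removing its substrate stops that uptake immediately. Amiloride does not block this pathway, so it would have been available in the reference measurement. Its loss could alter intracellular phosphate and the conditions supporting CFTR phosphorylation and ATP-dependent gating. Successfully corrected channels could then be present at the surface yet contribute less current.

Normalising to wild-type would cancel this only if both currents fell proportionally, which cannot be assumed. Wild-type epithelia have abundant, readily opened channels, and their current is partly limited by basolateral chloride supply. Corrected epithelia have few, unstable, poorly gating channels, so their current should follow any loss of channel activity more closely. Six replicates would not remove that bias, and her model would attribute it to weaker lumacaftor efficacy.

With the bath as written, I would expect less than 20%, although the shortfall is unmeasured and its size cannot be calculated from these facts. She should restore phosphate to both baths by matching the supplier's Krebs-Ringer recipe, then run the experiment as designed, with roughly 20% as a reasonable expectation.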